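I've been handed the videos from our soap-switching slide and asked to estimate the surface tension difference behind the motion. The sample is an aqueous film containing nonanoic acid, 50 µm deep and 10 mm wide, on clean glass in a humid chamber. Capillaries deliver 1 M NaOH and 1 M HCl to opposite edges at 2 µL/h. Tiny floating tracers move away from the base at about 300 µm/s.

I would worry about the feeds driving buoyant circulation if this layer were around a millimetre deep. It is only 50 µm, though, and buoyant speed falls with the cube of depth. Even allowing a density difference of 40 kg/m³, Δρgh³/(48μL) gives about 0.1 µm/s. Pumping adds about 1 µm/s. Neither approaches the tracer speed, so I'll use the ordinary Marangoni reading. With speed u, viscosity μ, width L and depth h, Δγ ≈ 4μLu/h gives roughly 0.2 mN/m, which I'll report as the effective difference across the film.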